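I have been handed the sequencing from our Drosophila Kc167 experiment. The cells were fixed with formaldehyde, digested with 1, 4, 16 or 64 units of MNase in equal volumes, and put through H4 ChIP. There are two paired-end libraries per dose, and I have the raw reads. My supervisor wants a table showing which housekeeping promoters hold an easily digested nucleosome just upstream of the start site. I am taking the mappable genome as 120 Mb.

My first thought is to find 150 bp peaks that are present at 1 unit and gone at 64. But that assumes the particles survive 1 unit intact, and fragile ones will already have been cut internally. I need their short pieces. An all-length track would bury those, since they may be just a few percent of the library.

So my main track will be the 1-unit fragments under 140 bp, divided by their own total. The H4 pulldown lets me attribute them to histones.

I'll realign without the short-insert filter and make sure 140 bp lies just below the mononucleosome peak. If duplicates agree, I'll merge them by dose, then compute counts per million (CPM) separately for the under-140 and 140–200 bp classes. I won't need spike-ins.

Is there enough depth? Fragments × 170 / 120 million should exceed 240 overall and 1.3 for my main track. That means about 170 million fragments in total and upwards of 920,000 short ones at 1 unit.

I'll call candidates on the main track and ordinary nucleosomes on the 140–200 bp fragments from all doses. A candidate needs five fragments, plus either no overlap with an ordinary nucleosome or a short-to-long CPM ratio of at least four at 1 unit.

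Then I have to show fading. I'll fit log2(short CPM + pseudocount) against log2(dose), with the median of sample medians as pseudocount, and subtract the slopes' GC trend (LOESS, span 0.1). With ascending rank and score both scaled to a range of one, my cutoff is where the smoothed curve's slope first dips under one. Promoters with a hit from that negative tail within 200 bp upstream go in the table.

Finally, I'll look for a short-fragment peak inside their troughs at 1 unit, giving way to the ordinary array pattern at 64. I can't claim absolute occupancy, or tell unwrapped nucleosomes from hexasomes.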